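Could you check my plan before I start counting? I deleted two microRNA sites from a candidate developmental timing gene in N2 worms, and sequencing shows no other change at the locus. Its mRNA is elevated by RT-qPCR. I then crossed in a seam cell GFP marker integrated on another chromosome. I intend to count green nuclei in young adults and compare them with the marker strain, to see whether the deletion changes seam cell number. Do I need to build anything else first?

Your present strains will answer that. An additional background is needed when the derepressed protein itself carries a tag, which can reduce its activity and conceal an overexpression defect despite normal appearance and abundance. Your GFP is a separate cell marker, so the edited gene still makes native protein. Proceed with the counts as planned. Grow the mutant and marker control together, pilot a few temperatures, and score matched stages blind to genotype. You can read the comparison as the deletion's effect on seam cell number under those conditions.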